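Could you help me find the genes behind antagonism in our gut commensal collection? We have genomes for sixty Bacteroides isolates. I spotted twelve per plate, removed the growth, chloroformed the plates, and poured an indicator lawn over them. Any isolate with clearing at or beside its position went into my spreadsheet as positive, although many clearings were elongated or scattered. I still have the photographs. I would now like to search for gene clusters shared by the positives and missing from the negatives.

Clearing in a poured lawn does not always lie where the inhibitor was made. Peptides that penetrate agar badly can apparently travel with the molten layer, leaving streaks and remote islands of inhibition. Your positives may thus include inactive neighbors, and requiring a cluster in all of them would eliminate the right one. Fix the labels before comparing genomes.

Go through the photographs and log cleared footprints, attached streaks, and isolated patches separately. Follow streaks back toward possible sources, but leave isolated patches unassigned. Label an isolate unknown wherever stray clearing reaches its footprint.

The most valuable step is to repeat each candidate alone on its own plate, with a no-producer control in the batch. Where you cannot tell the origin, repeat all twelve. Count recurring inhibition as positive even when its outline changes, since insisting on circles would put true producers among your negatives.

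Then run the comparison with confirmed labels, leaving out remaining unknowns. Test your best cluster by checking that deletion reduces inhibition and complementation brings it back.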